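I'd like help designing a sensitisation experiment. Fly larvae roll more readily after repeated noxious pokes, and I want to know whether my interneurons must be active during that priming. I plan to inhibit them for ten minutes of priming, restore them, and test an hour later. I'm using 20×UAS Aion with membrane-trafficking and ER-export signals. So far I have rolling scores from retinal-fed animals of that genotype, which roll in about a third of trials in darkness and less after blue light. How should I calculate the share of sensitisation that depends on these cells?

That calculation assumes the circuit works normally outside the ten minutes, which your scores cannot yet show. Trafficking-enhanced Aion needs less expression than its parent, and 20×UAS can impair nociception without activating light. An impaired line can still respond to blue light. You could mistake a chronic defect for a requirement during priming.

1. Measure the baseline first. Compare dark-reared, retinal-fed larvae with both parental controls and no-retinal siblings. If controls roll much more often, exclude light leaks and lower expression. Normalising to the dark score cannot repair the circuit.

2. Obtain a 5×UAS version now, such as pUAST-attB at attP2, and compare strengths at the same landing site. Omit Syn21 as a precaution, and don't rely on mammalian Kv2.1 targeting. Prefer the weaker line unless its baseline is normal but its silencing inadequate. The defect is known from only one circuit and is unexplained, so let your controls decide.

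3. Activate with 460 nm at 0.08 mW/cm² for 30 seconds. The channels close slowly and accumulate in the open state, so little light is needed.

4. Check duration in separate larvae. With τ near 15 minutes, exp(−t/τ) leaves about half the activated channels open after ten minutes. Confirm that rolling remains clearly reduced then, though it probably won't vanish.

5. In another group, confirm recovery after an immediate reset with 595 nm at 7 mW/cm². Use that reset after priming too, because behaviour may not recover unaided within an hour.

6. Once the line passes all three tests, run primed and unprimed groups, each with and without activation. Confirm that unactivated animals sensitise like controls, and include illuminated no-retinal groups.

For each light condition, calculate S as the primed rolling fraction minus the unprimed fraction. The share lost is 1 − S(silenced)/S(unsilenced). Report a confidence interval, and remember that partial silencing may understate the cells' contribution.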